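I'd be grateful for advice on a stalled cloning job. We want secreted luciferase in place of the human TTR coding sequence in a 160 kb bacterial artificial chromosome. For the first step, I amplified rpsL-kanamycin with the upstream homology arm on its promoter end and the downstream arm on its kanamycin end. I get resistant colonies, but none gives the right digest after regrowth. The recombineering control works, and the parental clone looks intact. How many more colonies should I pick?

Order primers that reverse the cassette before picking any more. Yours points along TTR, the direction that can yield no stable intermediate at this locus, while the opposite direction is workable. Its independent promoter and later removal make direction seem irrelevant, but E. coli still has to maintain it.

1. Keep both 50-base arms and exchange the primers' cassette-binding segments. The upstream arm now precedes the reverse complement of the cassette's last 24 bases. The reverse-complemented downstream arm precedes its first 24 bases.
2. Screen in 96-well plates, pairing the upstream flanking primer with one reading out of the kanamycin end, and the downstream primer with one reading out of the promoter end.
3. Digest positives, then electroporate verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette. This separates out unmodified copies.
4. Confirm the pulsed-field pattern and streptomycin sensitivity after regrowth.
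5. Restore recombineering and exchange for luciferase in TTR's direction on streptomycin. Retransform, digest and sequence.

The cause is unknown and the evidence covers only this locus, so try both directions at untested genes.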